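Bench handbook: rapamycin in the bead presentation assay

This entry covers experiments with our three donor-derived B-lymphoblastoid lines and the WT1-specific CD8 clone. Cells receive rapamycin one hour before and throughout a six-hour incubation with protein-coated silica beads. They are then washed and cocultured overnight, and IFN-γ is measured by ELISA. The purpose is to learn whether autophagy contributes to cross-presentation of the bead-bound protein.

1. Leave room for the signal to drop. Despite inducing autophagy and being washed away, rapamycin can depress even processing-independent responses while viability, uptake and MHC-I look normal.

2. Always pair beads with minimal peptide for every line, dose and vehicle. This is the essential control. Match their responses below saturation, because excess peptide disguises suppression.

3. Compute R = drug/vehicle per antigen and experiment, then test D = ln R(beads) − ln R(peptide) against zero. Subtraction removes suppression, provided both arms share it proportionally.

4. Run a pilot, because support for the decrease is narrow. Schedule about 8(s/d)² + 2 independent experiments for 80% power at two-sided α = 0.05, where d is the target log effect and s its standard deviation. Use ln R for the drop and D for processing.

5. Transfer supernatant from washed, treated cells onto T cells with untreated, peptide-loaded presenters, because residual drug might act directly.

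6. Confirm with a different perturbation, always measuring MHC-I and labelled-bead uptake. Only bead-specific changes beyond those explained by uptake support altered processing.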